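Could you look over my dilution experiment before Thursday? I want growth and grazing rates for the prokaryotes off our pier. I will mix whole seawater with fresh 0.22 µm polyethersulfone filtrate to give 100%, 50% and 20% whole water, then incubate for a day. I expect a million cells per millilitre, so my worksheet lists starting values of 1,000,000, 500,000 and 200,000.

Expect the filtrate to contain about a tenth of the original cells. Allow 9-15% for polyethersulfone, as a provisional figure that changes with membrane material. Those cells are smaller than average and taxonomically different.

Multiply whole-water abundance by D + (1 − D) × f, where D is the whole-water fraction and f is passage. At f = 0.12, your diluted bottles start near 560,000 and 296,000 cells per millilitre. Your worksheet would inflate both growth and grazing. Count the filtrate and every bottle at time zero, and calculate rates from measured counts.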